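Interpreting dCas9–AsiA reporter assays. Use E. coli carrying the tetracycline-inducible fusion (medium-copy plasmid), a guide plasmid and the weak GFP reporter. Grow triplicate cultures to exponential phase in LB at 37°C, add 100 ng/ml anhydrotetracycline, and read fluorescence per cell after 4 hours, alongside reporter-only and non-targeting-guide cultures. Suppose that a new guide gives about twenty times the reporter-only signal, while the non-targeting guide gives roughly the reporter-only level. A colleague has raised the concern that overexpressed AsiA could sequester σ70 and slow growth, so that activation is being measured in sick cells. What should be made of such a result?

The concern has a real basis, since AsiA binds σ70, and slower growth can raise fluorescence per cell by enlarging cells and reducing GFP dilution. The reporter-only culture lacks the fusion, so that comparison alone would mix activation with burden.

The non-targeting culture, however, carries the same fusion, plasmid load and inducer. Sequestration of σ70 does not depend on the guide's sequence, so it should affect both guide cultures similarly. Because the non-targeting signal stays at baseline, the net effect of that burden on the readout is small.

What might fail to cancel is toxicity peculiar to the new guide, such as off-target repression of an essential gene. Slower dilution and larger cells might plausibly give a roughly two- or threefold increase. Twentyfold within four hours would require a drastic change, evident in culture density or cell size.

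The result should therefore be read as real, guide-dependent activation of about twentyfold, best reported against the non-targeting control. The cells may grow somewhat more slowly, which growth curves would show and which could matter for later applications, but that does not explain the signal.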